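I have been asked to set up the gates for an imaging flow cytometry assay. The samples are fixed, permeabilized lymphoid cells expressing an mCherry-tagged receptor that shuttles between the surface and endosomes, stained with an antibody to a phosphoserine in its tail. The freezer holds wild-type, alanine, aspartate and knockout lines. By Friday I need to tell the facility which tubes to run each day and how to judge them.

Ordinarily I would set the positive gate on untreated wild type and the negative gate on both mutants, but that assumes abundant receptor is phosphorylated and neither mutant binds. If phosphorylation accompanies uptake, my bright mCherry rim could be antibody-negative. If the antibody recognizes aspartate, that supposed negative could be my brightest tube, since no phosphatase can remove its epitope.

So I need a blot of wild-type, phosphatase-treated, alanine and aspartate proteins first. A recognized mimic becomes my candidate detection control, although it says nothing about phosphorylation.

Next I need to catch any fleeting internal pool. I will find a recycling block that visibly retains mCherry inside, then run wild type, alanine and knockout with and without it, checking that the knockout lacks cross-reacting relatives. I will measure intensity and channel similarity in separate rim and interior masks.

If repeated pilots support it, passing will mean that mimic staining tracks mCherry and trapped wild type gains internal signal that treated negatives lack. Blank untreated rims can pass. The block might induce phosphorylation, so I will avoid causal claims.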